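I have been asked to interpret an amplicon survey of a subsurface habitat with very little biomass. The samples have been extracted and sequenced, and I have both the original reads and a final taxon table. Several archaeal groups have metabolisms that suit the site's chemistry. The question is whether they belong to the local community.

What would have exposed these archaea if we had introduced them ourselves? A published contaminant list would probably not, since its sources mostly surveyed bacteria. Yet extraction blanks can contain archaea, even methanogens that suit the chemistry perfectly. I therefore need our own sampling and laboratory blanks, amplified with the same archaea-detecting primers as the samples and sequenced even if they look empty. I will check each variant's unfiltered counts and prevalence against them, accepting probable residence only where it recurs in samples alone. Lacking those blanks, I must leave the question open.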